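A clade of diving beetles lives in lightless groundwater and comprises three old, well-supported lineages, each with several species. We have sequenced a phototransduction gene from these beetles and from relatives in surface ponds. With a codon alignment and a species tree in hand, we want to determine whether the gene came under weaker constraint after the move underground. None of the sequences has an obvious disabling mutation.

Sequence differences arise as mutations pass through selection on each branch. Weaker selection moves dN/dS, written ω, toward 1, and stronger selection moves it away. RELAX expresses this as ω(test) = ω(reference)^K, so K < 1 means relaxation.

Once the beetle lineages separated, each could acquire its own K despite the common darkness. Labelling them together asks a single exponent to explain all three histories. The likelihood favours whichever value best fits the substitutions overall, so an informative lineage under intensified selection can outweigh a relaxed sister. Significance shows only that this value fits better than K = 1. It does not show that the lineages agree.

The procedure follows directly. Define the three groups in advance, even with intact sequences, since relaxation can precede loss. Treat the whole-clade fit as provisional. Then test each lineage, with its internal branches, against the same designated pond reference, keeping the other two unlabelled. Adjust the p-values for three tests. Retain the overall summary if directions match, and otherwise describe each lineage individually, counting nonsignificant ones as unresolved.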